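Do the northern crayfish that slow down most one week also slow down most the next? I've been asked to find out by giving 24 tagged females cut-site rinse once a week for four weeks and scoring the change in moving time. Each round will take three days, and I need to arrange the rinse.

All twelve testing days fit within a month. Contrary to the usual assumption, this species' rinse stays active that long at −20°C, even when subsequently diluted to one donor per 10 L, so twelve separate kills may be unnecessary. Since labs don't all find this, I'll first test month-old rinse against equally diluted fresh rinse and water, using spare crayfish and my intended dose. If it's weaker, I'll dilute less or use fresh. If it rivals fresh and beats water, I'll freeze one pool in daily aliquots for every round.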